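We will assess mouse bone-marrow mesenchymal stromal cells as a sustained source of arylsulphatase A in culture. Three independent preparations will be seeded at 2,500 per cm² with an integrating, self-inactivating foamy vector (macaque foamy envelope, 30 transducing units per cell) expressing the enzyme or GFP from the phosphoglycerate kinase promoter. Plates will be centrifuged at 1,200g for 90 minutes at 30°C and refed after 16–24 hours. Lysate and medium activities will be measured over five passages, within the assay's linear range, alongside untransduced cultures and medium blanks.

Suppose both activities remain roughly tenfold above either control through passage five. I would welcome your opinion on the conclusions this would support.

The first consideration is whether the activity could persist without stable expression. Enzyme carried in with the vector, or made from unintegrated DNA, could contribute early. However, five passages at roughly threefold expansion each would dilute that material more than two hundredfold, even before degradation and medium changes. It would give a falling signal, whereas a steady tenfold excess fits expression from integrated vector. The GFP cultures also make induction of endogenous sulphatases by transduction an unlikely explanation.

Foamy envelopes can fuse cells at high doses, so toxicity might select an unusual surviving population or release enzyme by lysis. Sparse seeding limits cell-to-cell fusion, and the transduced cells do not make envelope, so any injury should be confined to the start. For leakage to explain the later medium activity, cell death would have to release a comparable share of the cellular enzyme during each collection. That is less likely in expanding cultures than secretion, which is usual for an overexpressed lysosomal enzyme. Comparing the released fraction with that of lactate dehydrogenase would confirm this.

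The result would therefore support the conclusion that these transduced stromal cells are a sustained source of active arylsulphatase A in culture, producing and releasing it through five passages without substantial net loss of expression. Lysate activity should be expressed per unit protein, and blank-corrected medium activity per cell per day. Because activity was measured, the result also shows that the cells can perform the formylglycine modification needed to activate much more enzyme than they normally make. It would not establish that every cell expresses, that output persists in vivo, or that the enzyme corrects other cells. The natural next test is to apply conditioned medium to enzyme-deficient cells, with and without competing mannose-6-phosphate, and measure uptake and sulphatide clearance.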